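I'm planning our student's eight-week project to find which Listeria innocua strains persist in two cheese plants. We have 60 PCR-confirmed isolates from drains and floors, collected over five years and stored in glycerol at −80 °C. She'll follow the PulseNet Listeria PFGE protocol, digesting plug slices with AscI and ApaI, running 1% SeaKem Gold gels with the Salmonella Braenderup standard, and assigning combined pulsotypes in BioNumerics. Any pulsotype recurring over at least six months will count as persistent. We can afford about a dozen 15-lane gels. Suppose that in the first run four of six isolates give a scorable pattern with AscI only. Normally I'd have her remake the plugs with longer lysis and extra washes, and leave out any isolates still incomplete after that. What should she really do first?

Poor lysis would be the usual suspect, but slices from the same plugs gave scorable AscI patterns. The DNA is therefore released, largely intact and accessible to an enzyme. Residual detergent or proteinase could affect ApaI more than AscI, but that is a weaker reason to remake everything. Dead enzyme or a wrong incubation temperature fits poorly if the other two isolates cut with ApaI in the same run, though a marginal digest remains possible. The Braenderup standard cannot tell us, because it is cut with XbaI.

What fits better is that some strains protect their ApaI sites. Listeria strains differ in their restriction and modification systems, and cytosine methylation within GGGCCC can block ApaI while leaving AscI sites cuttable. A protocol developed for L. monocytogenes need not work on every L. innocua lineage. If so, extra washing will change nothing, and excluding failures would remove related isolates together. Those four could even be one persistent strain, exactly what she is looking for.

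There is also little room for repeats. Assuming three standards per gel, twelve gels give 144 sample lanes, and two digests of 60 isolates need 120.

Have her first inspect the existing image, checking whether the failed lanes hold uncut DNA near the wells and whether their AscI patterns match. Then she should digest slices of the existing four plugs with fresh ApaI, each sharing its tube with a slice from an isolate that cut, and run them in eight lanes. If the companions cut and the four stay intact, resistance intrinsic to the DNA is strongly supported. I think that is the likelier result, though methylation is unproven. Keep every isolate in the study, typing resistant ones by AscI with ApaI recorded as uncut, and flag any persistence that rests on one enzyme.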